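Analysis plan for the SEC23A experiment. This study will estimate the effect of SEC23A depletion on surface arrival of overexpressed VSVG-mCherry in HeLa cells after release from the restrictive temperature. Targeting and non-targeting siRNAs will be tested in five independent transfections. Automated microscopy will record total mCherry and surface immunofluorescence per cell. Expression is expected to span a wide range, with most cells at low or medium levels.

Treatments will be compared within expression bins, because SEC23A depletion impairs transport most in bright cells and a pooled mean would understate their defect. Healthy cargo-positive cells, including the brightest, will be retained under non-saturating staining and imaging. Transport will be surface divided by total signal, each background-corrected. Common bin boundaries will be set before treatment comparisons, then varied to test robustness. Results across transfections will be reported per bin, and pooled only if the effect is flat over a well-sampled range and overall expression is similar between conditions.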